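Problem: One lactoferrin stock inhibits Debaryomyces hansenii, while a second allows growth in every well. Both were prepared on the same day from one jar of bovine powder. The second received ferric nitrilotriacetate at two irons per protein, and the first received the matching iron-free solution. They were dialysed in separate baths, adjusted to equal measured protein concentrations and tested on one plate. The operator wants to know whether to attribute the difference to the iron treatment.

Confirm in the preparation record that both stocks came from the same jar, then accept the straightforward reading that iron loading removed the measurable activity.

Explaining potency by iron status becomes unreliable when the stocks come from different products or lots. Their fragment content may then differ, and largely intact lactoferrin can be roughly 16-fold weaker than fragment-rich powder even with just as many empty sites. Such comparisons need fragment profiles and separate iron treatments of each source. These two stocks began with the same fragments and received matched handling, so no source difference needs untangling.

Finish the work as usual. Measure iron by ICP-MS and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin). Repeat the assay with growth and sterility controls. Report the loaded stock's minimum inhibitory concentration as greater than the highest concentration tested.

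Describe the result as an effect of iron loading on this product. It does not settle the mechanism, because iron both fills binding sites and makes the protein more resistant to proteolysis.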